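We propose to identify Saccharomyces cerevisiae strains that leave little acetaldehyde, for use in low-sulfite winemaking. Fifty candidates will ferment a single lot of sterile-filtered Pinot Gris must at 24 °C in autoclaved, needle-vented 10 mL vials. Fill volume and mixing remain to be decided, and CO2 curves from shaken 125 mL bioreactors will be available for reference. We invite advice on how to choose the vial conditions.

Competition from wild yeasts is the standard objection to such screens, but filtered must in autoclaved vials answers it. My concern is with shrinking a process that is sensitive to air. The smaller the liquid volume, the more that agitation can alter its gas supply, and by-products may shift greatly while the overall rate looks right.

The authors may be tempted to choose whichever conditions reproduce their bioreactor curves. Shaken vials can pass that test at either 3 mL or 5 mL while giving very different wines, probably owing to oxygen uptake. The larger fill tends to have reduced acetic acid, whereas the smaller can have both acetic acid and acetaldehyde far above winemaking levels. Strains that would leave little acetaldehyde in a cellar could thus be rejected.

I recommend 5 mL without shaking, since shaking at either fill can worsen agreement between replicates. As findings vary among laboratories, the proposal should include a pilot of all three conditions, with about four strains and six replicates each. Choose by the lowest summed coefficients of variation, taking kinetics and metabolites separately. Check also that the chosen condition gives roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.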